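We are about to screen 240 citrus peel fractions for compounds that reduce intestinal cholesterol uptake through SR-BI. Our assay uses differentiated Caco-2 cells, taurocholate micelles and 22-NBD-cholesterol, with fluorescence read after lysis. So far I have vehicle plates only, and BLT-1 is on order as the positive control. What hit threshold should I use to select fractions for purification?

Settle the tracer before setting a threshold, or you could discard the very fractions you want. Your positive control will probably read about the same as vehicle with NBD, although it should cut 21-methylpyrenyl-cholesterol uptake by more than 60%. Extra screening wells cannot recover that missing window.

First, offer each probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate. Look for a rise of tenfold or more with pyrene at the higher concentration. A slight rise, as expected for NBD, suggests that the probe bypasses micelles.

Next, try 10 µM BLT-1 against both probes at 5 mM taurocholate. Screen with the responsive one, using its effect and scatter to set the cutoff and replication. Do this check yourself, because the evidence is slim and inconsistent across labs.

Finally, do not reject hits merely because they also lower NBD. Ezetimibe at 50–100 µM can do that in Caco-2 cells, and so can SR-BI loss in mouse macrophages. An NBD counterscreen needs validating with carriers, ezetimibe and transporter knockdown. Retest hits without SR-BI before purifying them.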